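Can an experiment lose its result during harvesting? Pieces of mouse intestine kept overnight shed their fingerlike villi, which may carry all the detectable gene response to a stimulus. Lift out just the tissue, and nothing seems to have happened. Any harvest that requires things to hold together can overlook those that don't.

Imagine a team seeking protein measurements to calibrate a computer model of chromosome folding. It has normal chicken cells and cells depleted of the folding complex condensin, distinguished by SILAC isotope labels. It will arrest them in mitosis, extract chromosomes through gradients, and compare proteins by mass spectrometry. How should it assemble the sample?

This harvest also rewards sturdiness, so the weaker population will be undercounted. Depleted chromosomes probably break and are discarded, much as the villi are. Mixing cells at the start leaves about half the expected mutant material, and the model would be fitted to protein losses that never occurred.

Villi can be retrieved with a spin, whereas chromosome fragments are mingled with cell debris. Correcting by a DNA-packaging histone afterwards may not work either. The team should isolate the two sets of chromosomes separately, measure each with the DNA dye PicoGreen, and mix equal DNA masses. With histone ratios confirmed near one, it should then normalise to histone H4.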